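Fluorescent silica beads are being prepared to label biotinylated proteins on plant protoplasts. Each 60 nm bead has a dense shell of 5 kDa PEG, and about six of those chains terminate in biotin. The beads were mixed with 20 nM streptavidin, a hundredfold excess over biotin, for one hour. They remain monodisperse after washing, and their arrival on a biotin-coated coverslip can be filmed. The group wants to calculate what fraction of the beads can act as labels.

A quick answer of six proteins per bead, with virtually every bead active, could overstate loading tenfold or more. It overlooks that biotin is largely concealed inside a brush whose chains match its tether.

Begin with how a site fills. At constant protein concentration C, the unfilled fraction u obeys du/dt = −kCu. Occupancy is therefore f = 1 − exp(−kCt). The excess ratio does not appear, because it only keeps C steady. Concealment can reduce k to roughly 10²–10³ M⁻¹s⁻¹, making f about 0.007–0.07 for this incubation.

Next, distribute the proteins. If saturation gives N per bead, the mean is m = Nf. Randomly scattered sites give Poisson counts, so the active fraction is 1 − exp(−m). With N = 6, at best about a third of these beads would work.

Finally, connect loading to the movies. If each protein contributes equally to sticking, the capture rate is r = a × m, where a depends on the assay. A saturated reference gives r_ref = a × N. Dividing eliminates a and leaves m = N × r/r_ref.

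This leads to the following procedure.

1. Make beads with the same biotin count on 5 kDa tethers, but with a 3 kDa background. Exposing the biotin is the main remedy and also supplies the reference.
2. Add each bead type gradually to stirred streptavidin at 20 nM, 200 nM and 2 µM, and incubate for an hour.
3. Wash, adjust to equal bead concentrations, and film initial capture, subtracting a blocked coverslip's rate.
4. Verify that the reference reaches a plateau while remaining well below the rate at which transport delivers beads.
5. Compute m and the active fraction, treating six as the upper bound for N.

The slow constants were inferred for gold and may differ on silica, so vary the loading time to check them. Label the protoplasts with the saturated, shorter-background beads.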